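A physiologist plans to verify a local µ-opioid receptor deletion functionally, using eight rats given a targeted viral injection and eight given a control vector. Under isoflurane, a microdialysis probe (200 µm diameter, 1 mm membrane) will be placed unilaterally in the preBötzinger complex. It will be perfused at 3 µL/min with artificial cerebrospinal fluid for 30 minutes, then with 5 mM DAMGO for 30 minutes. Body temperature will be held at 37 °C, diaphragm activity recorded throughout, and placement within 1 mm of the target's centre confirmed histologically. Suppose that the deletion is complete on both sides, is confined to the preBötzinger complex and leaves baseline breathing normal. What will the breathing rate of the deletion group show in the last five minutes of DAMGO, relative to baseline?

Breathing rate will most likely fall clearly below baseline despite the deletion, although the fall may be later or smaller than in controls.

An unchanged rate would require DAMGO to stay within the tissue that lacks receptors. The preBötzinger complex is less than about a millimetre across, the probe may sit up to 1 mm from its centre, and a small, stable peptide diffuses roughly a millimetre in 30 minutes. The concentration makes this spread decisive. DAMGO acts at nanomolar to low micromolar levels, so 5 mM is thousands of times more than is needed. Even if tissue beside the probe reaches only a few percent of that, active concentrations should extend into the neighbouring Bötzinger complex, ventral respiratory group and reticular formation, where receptors remain intact. Receptors on terminals arriving from neurons outside the deletion would also remain.

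Continued slowing would therefore not mean that the deletion failed. A useful test needs low micromolar DAMGO, tighter probe placement and histological confirmation of receptor loss.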